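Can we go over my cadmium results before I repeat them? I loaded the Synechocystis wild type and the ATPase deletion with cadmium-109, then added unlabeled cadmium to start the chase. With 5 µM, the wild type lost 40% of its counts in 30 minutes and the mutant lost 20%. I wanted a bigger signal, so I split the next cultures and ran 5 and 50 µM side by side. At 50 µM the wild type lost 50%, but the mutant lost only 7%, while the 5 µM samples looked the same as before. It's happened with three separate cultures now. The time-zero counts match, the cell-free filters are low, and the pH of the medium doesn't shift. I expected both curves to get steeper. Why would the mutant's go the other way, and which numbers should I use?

Use the 5 µM numbers for now. My best bet is that 50 µM cadmium overloads the mutant, while the wild type pumps out enough to cope. A cold chase is also a dose, and deleting an exporter can greatly lower the dose that cells tolerate. With three cultures and those controls, I'd trust that the effect is real.

Overload can slow label loss in two ways, possibly both at once:

- Toxicity. Cadmium builds up without the ATPase and impairs the metabolism that powers the remaining export routes. A lower chase concentration is the fix.
- Competition inside the cell. Accumulated cold cadmium dilutes the label, so a saturated backup exporter carries fewer counts even while moving just as much metal. This also calls for a lower chase.

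Check with a mock run without isotope. Give both strains 0, 5 and 50 µM after the usual loading, and at 0 and 30 minutes measure total cadmium in EDTA-washed pellets by ICP-MS, since counts can't reveal cold metal. A large buildup in the mutant indicates overload. Also measure oxygen evolution or chlorophyll fluorescence yield. A drop confined to the mutant at 50 µM supports toxicity, while healthy cells favor competition. Plating alone could mislead you, because temporarily inhibited cells may recover.

Before the repeat, find the cadmium concentration that halves each strain's growth (IC50). About a tenth of the mutant's is a reasonable starting chase, provided it's still in large excess over the tracer. Then split each loaded culture across 0, 1, 2, 5, 15 and 50 µM, going lower if needed, and sample at 0, 2, 5, 10, 20 and 30 minutes under constant light. Choose the lowest concentration that gives near-maximal loss from the wild type without slowing the mutant. That also checks whether 5 µM is already exaggerating the difference. If it is, wash the cells and resuspend them in cadmium-free medium with about 100 µM EDTA to catch released label.

Rinse every filter briefly with 1 mM EDTA, including time zero, so surface exchange doesn't count as export. Report the 50 µM result separately as slower label loss, since total export may not have fallen. Your twofold difference at 5 µM is already a useful signal.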